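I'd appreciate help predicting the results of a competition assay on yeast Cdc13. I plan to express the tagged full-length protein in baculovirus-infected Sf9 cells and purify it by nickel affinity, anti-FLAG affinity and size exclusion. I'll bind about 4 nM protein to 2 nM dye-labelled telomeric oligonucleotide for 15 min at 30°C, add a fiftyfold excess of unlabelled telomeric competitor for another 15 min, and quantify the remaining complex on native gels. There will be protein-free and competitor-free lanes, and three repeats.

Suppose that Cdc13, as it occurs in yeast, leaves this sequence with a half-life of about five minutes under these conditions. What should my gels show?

A competitor chase works by capturing protein as it lets go of the labelled DNA. With 100 nM unlabelled oligonucleotide against 2 nM probe and about 4 nM protein, nearly every released Cdc13 molecule will rebind unlabelled DNA. The shifted band therefore decays at essentially the rate at which the protein leaves the probe.

One might wonder whether Sf9 cells add modifications that loosen binding and make the dissociation an artefact. To change the prediction, these would have to occupy much of the preparation and substantially alter its grip on DNA. Cdc13 recognises telomeric DNA through an OB-fold domain that binds tightly without needing modification, and nothing here suggests that insect cells would disrupt it. The protein is also phosphorylated in yeast, so an unmodified bacterial version would not necessarily be more faithful. I would expect your preparation to behave much like the native protein.

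Fifteen minutes is three half-lives, so one eighth, or 12.5%, of the original complexes will survive. A little rebinding adds to this, because at equilibrium the available protein could still occupy roughly 2–4% of the probe. You should therefore see roughly 15% of the starting complex remaining.

The protein-free lane should contain only fast-running free probe. The competitor-free lane should show a strong shifted band, with most of the probe bound if the protein is largely active. That band persists throughout the incubation because released protein simply rebinds labelled DNA. In the competitor lane, the shifted band should be faint and in the same position, with the lost signal reappearing as free probe. For example, 80% bound without competitor would fall to roughly 12% with it.

Your three repeats should scatter modestly around that level, each showing a loss of about 85% of the labelled complex.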